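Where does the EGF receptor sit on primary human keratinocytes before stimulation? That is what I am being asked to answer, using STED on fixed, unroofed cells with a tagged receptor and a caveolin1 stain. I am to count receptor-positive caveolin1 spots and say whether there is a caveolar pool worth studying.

The usual approach reads partial overlap as a caveolar pool, but very different distributions can score alike. On unroofed fibroblasts, genuinely caveolar EHBP1 overlaps around one caveola in five, and a chiefly clathrin-localized, overexpressed dynamin2 mutant nearly ties it. Whether keratinocytes behave similarly is mine to check.

I'll stain clathrin too, then test whether caveolae distant from it carry receptor more often than equally distant, caveola-free patches of matching size. A clear excess sends me to endogenous receptor staining and correlative platinum replica electron microscopy. I'll recommend studying a caveolar pool only if both back it up.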